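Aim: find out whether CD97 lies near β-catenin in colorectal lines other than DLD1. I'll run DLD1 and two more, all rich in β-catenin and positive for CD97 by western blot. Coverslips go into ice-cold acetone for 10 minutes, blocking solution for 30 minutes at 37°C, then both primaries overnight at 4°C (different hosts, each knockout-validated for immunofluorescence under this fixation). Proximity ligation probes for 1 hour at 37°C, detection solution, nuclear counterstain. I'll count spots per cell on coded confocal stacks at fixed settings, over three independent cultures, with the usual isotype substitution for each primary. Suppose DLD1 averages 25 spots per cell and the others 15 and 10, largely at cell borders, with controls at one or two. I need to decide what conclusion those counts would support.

Proximity ligation relies on fixed cells with accessible epitopes and on antibodies that are specific under that fixation. Acetone extracts lipids and precipitates proteins, but your antibodies were knockout-validated under those conditions, and junctional proteins generally stay in place.

With so much β-catenin, I would consider whether stray antibody or probe landing nearby could make spots without CD97. Your isotype substitution for anti-CD97 keeps the β-catenin antibody and both probes present, yet gives only one or two spots. Background would have to be at least five to ten times higher to explain even your weakest line. An isotype cannot test the CD97 antibody's own cross-reactivity, but the knockout validation makes that unlikely too.

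Crowded cell borders can also bring proteins within the assay's reach, roughly 40 nm, without their binding each other. That would matter for a claim of a complex, but you are asking about nearness.

Your counts support the conclusion that CD97 lies close to β-catenin in both additional colorectal lines, mainly at cell borders, as it does in DLD1. They do not establish direct binding, and I would not read 25, 15 and 10 as a ranking of affinity, since expression and contact area also affect the counts.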